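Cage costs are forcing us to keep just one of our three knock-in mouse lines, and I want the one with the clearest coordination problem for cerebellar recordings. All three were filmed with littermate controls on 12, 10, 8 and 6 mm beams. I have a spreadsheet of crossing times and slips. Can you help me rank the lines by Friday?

Go back to the footage first, or you could discard your best line: affected mice sometimes crawl as quickly as controls walk. Blind to genotype, tag every attempt as walking (stepping on top, belly off the beam), crawling (dragging or clasping) or failing (falling, jumping or needing rescue). Compute walks over total attempts per mouse. Rank lines by their shortfall against littermates, weighing times and slips by style alongside it. Inspect each beam, since gaps may appear only at 10 and 8 mm, or only at 6. Reports on crawling conflict, so compare crawl and walk times within each line and beam.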